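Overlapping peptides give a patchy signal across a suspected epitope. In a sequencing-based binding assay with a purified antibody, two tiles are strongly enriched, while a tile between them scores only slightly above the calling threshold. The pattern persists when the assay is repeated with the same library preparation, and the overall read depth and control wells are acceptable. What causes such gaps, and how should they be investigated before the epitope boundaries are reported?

The likeliest cause is a problem with that one tile as it was made or displayed. Repeating the assay with the same library preparation reproduces such defects, and good overall depth does not exclude them.

Start by aligning the three tiles. If the strong tiles share a stretch long enough to be the epitope, the middle tile must contain it too, so its weakness should not be used to set a boundary. The main explanations, in order, are these:

- The tile is poorly represented or defective. Check its input and buffer-only counts, encoding sequence and read mapping. Normal counts show that the DNA tag is present, but do not prove that it carries intact peptide. Alternative encodings or a fresh preparation can resolve this.
- The epitope is present but poorly accessible. With DNA-barcoded peptides, the same intact epitope can score severalfold differently when its position and flanks change, even with no obvious culprit in the sequence. Look for hydrophobic stretches, a motif close to the attachment point or a lone cysteine, which in PepSeq can lower enrichment from well outside the epitope. Shifting the motif, adding a spacer or replacing a flanking cysteine with serine may restore binding.
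- The strong tiles contain separate binding sites. This becomes the leading explanation if they barely overlap, especially with a polyclonal antibody or a repeated motif. Map each site separately.
- The score is misleading. Compare raw counts and fold enrichment, since a high background or a different normalisation bin can depress one tile's score.

If the existing data do not settle it, order the three tiles and the proposed core as purified peptides, biotinylated through the same spacer. Compare them at equal loading on streptavidin with an antibody titration, for example threefold steps down from 10 µg/mL. Normal binding by the middle peptide points to a library artefact. If it remains weak, test it as a soluble competitor, because effective competition suggests a presentation problem.

Define the final boundaries with truncations from both ends. Until then, report the shared sequence as a candidate binding region and note the discordant tile.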